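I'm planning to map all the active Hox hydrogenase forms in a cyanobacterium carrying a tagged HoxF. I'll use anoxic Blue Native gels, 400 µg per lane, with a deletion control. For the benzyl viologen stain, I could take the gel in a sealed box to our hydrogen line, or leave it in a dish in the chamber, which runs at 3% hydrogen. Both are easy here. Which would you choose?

Best answer: Your options differ in how hard they drive the response, and that matters whenever you want a complete list. A gentle push reveals the easily triggered members of a set and leaves the rest at baseline. Physiologists meet this in rat lymph vessels, where a pressure gradient that slows contractions in short segments usually does nothing to healthy long ones, probably because it produces too little shear.

Your push is dissolved hydrogen, and the dish offers about thirtyfold less. Complexes tolerate that shortage unequally, so you could get a tidy but incomplete map and perhaps blame the tag.

Use the box. You can't assume that only faint bands are at stake, because one of the strongest Hox bands can be missing under chamber gas, for reasons still unresolved. Seal the gel inside the chamber with anoxic buffer and 1 mM benzyl viologen, flush with 100% hydrogen where it vents safely, and maintain that atmosphere throughout. Photograph through the box until the band count levels off. Use the dish just for a duplicate with identical load, dye and timing, to see which forms require the extra hydrogen.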